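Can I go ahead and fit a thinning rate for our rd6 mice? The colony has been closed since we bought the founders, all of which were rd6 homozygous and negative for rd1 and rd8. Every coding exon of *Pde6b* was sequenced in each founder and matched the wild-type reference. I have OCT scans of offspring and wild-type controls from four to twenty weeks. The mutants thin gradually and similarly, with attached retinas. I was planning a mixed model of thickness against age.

Yes, go ahead. Purchased rd6 mice can mislead you when founders carry *Pde6b* rd10, an exon 13 allele that rd1 testing overlooks and that eliminates the outer nuclear layer by six weeks in homozygotes. Your sequencing already covered that exon in every founder, and no animals have entered since, so further rd10 testing is unnecessary. The uniform early scans agree with that.

Fit thickness against age, genotype and their interaction, with random effects for mouse and litter. Check the residuals for curvature, and report the difference in slopes with its confidence interval.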